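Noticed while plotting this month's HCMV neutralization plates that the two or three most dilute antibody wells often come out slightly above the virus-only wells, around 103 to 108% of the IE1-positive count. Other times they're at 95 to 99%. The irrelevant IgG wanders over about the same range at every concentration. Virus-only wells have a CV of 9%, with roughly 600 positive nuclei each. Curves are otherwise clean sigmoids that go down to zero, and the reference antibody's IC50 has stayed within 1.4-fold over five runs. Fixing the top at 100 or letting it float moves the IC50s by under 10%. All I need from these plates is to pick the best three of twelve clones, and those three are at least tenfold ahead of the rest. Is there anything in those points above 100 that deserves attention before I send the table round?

No, those points are ordinary scatter, and you can send the table round. With a 9% CV in the virus-only wells, readings of 103 to 108% are within one standard deviation of the control. At dilutions where the antibody no longer does anything, you would expect about half the points to land above 100. Neighboring wells also tend to move together because they are all divided by the same control mean, which has its own error.

Real enhancement would give a reproducible hump at particular concentrations that the irrelevant IgG lacks. Yours fall on both sides of 100, and the irrelevant IgG covers the same range. The choice of fit moves the IC50s by under 10% and the reference varies by 1.4-fold, so neither could disturb a tenfold lead.

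Keep the values above 100 in the fits rather than capping them, use the same fitting rule for all twelve clones, and note which one under the table. I'd fix the top at 100 and report IC50s to two significant figures. If your top three are within about twofold of one another, present them as a leading group without ranking them.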